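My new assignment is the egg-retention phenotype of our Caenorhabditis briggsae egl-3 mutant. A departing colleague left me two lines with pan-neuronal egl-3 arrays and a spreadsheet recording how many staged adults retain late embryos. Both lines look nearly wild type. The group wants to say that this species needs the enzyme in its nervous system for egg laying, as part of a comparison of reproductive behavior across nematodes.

Counts like these come from animals carrying many gene copies, often making excess enzyme and sending it through the secretory pathway. Normal egg laying could therefore reflect processing within the expressing cells or, conceivably, enzyme reaching precursors made elsewhere. The spreadsheet cannot distinguish these.

In C. elegans, gut-made convertase can correct insulin-dependent dauer formation at least as well as neuronal enzyme, although the key substrates appear neuronal. That rests on little evidence, and results across labs are inconsistent, with other traits rescued only from selected neurons. I will have to find out how this species and behavior respond.

I will image enzyme and candidate precursor reporters, then add intestinal lines and lines for a tissue with no native enzyme. For each, I will subtract the transgenic retention frequency from that of non-transgenic siblings and divide by the gap between those siblings and wild type. I also need expression measurements before calling one tissue better.

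Whatever rescues, our sentence says "needs." I will write it only if deleting endogenous egl-3 in neurons causes retention, with intestinal deletion for comparison and single-copy rescue as confirmation.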